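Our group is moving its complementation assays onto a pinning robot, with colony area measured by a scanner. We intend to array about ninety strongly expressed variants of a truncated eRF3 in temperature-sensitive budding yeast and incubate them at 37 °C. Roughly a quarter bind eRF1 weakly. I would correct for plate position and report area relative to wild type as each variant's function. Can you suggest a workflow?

Build the workflow around two matched arrays, one in your current strain and one depleted of resident eRF3. A weak binder can support little growth in a temperature-sensitive host but good growth after depletion, and precise imaging cannot correct for that. It is unsettled whether inactivated eRF3 competes for eRF1 or such mutants are simply sensitive to heat. The observations are few and qualitative, and they differ across labs, so measure the gap with your own allele and expression level.

1. Make the second host by swapping the chromosomal eRF3 promoter for tet-OFF. Use selective agar containing 7.5 μg/ml doxycycline for scoring.
2. Blot cells grown under array conditions to establish that the resident protein has gone. Only then treat this host as a null.
3. Put wild type, empty vector and a partly defective variant with normal binding on every plate. The last of these shows whether any improvement is specific to weak binders.
4. Pin both hosts at 37 °C, and pin another copy of the depletion array at 30 °C.
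5. Give priority to weak binders with small colonies, but carry the large colonies along. If a protein assembles with itself, the resident version can cover up defects, apparently by forming mixed assemblies. This is known for the bacterial sliding clamp and is cheap to check with a robot.
6. Apply your position correction, then divide each area by the wild-type area for the same host and temperature. Use independent transformants to judge whether differences exceed ordinary scatter.
7. If weak binders alone improve at 37 °C, reintroduce the temperature-sensitive protein to test for competition.

In the final table, mark variants that recover only at 30 °C as heat-sensitive. Retain your original value wherever the two 37 °C arrays agree. Wherever they differ, in either direction, report the value from the depletion array.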